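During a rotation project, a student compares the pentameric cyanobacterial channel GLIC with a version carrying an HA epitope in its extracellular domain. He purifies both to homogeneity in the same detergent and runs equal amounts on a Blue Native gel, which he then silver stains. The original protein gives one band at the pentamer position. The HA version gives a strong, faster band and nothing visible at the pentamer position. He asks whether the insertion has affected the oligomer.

Question 1. When can a missing upper band give a false impression of failed assembly, and does that apply here?

Answer. The risk arises when native complexes are detected by antibodies. An insertion may destroy favored binding sites, and assembly may cover the remaining ones, so even a polyclonal can reveal only the small species. An anti-tag antibody can be blind to the complex as well. In that setting, one probes with both and measures channel function separately. This student used silver on pure protein. His detection does not depend on exposure of HA or any other epitope, so he can take the loss of the pentamer band at face value.

Question 2. How should he complete the comparison?

Answer. He should follow normal practice for a stained gel. First, he runs both preparations on SDS-PAGE to check loading and make sure that the faster species is not a degradation product. Second, he examines the native wells and any pellet from sample clarification for aggregates. Third, he compares migration with the original pentamer on the same gel, since bound detergent and dye make soluble size markers only approximate. Fourth, he loads a dilution series of the original protein to learn how little pentamer he could have seen. Silver has a narrow linear range, so this detection limit is more defensible than a precise percentage. Finally, he repeats the comparison with independent preparations at the same protein and detergent concentrations. He needs no antibody blots or recordings to establish what these samples contain.

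Question 3. What may he conclude if those checks are satisfactory?

Answer. He may conclude that the insertion impairs pentamer formation or stability under his purification and electrophoresis conditions, leaving any remaining pentamer below the detection limit. The gel does not reveal whether pentamers existed in the membrane before extraction. It also does not place the insertion at a subunit contact, because altered folding could weaken the oligomer indirectly.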